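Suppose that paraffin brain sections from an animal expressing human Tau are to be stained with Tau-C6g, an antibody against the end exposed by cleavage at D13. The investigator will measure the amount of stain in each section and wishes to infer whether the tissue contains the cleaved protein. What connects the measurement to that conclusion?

Write the signal schematically as S = F + N + B. Here F comes from the fragment, N from any other primary antibody binding, and B from background that needs no primary. The usual reading assumes S = F.

Wild-type mouse Tau reportedly lacks the epitope, which would make F zero. Yet wild-type paraffin brain sections stain, so that assumption cannot be used.

Each control follows from a term. Omitting the primary isolates B, which must be corrected first. Wild-type brain, stained alongside the test tissue and a positive control, then reveals N and must be blank. Subtracting it would assume that N is equal across tissues.

The test tissue might still have its own N, so preadsorption with Caspase-6-digested Tau must remove its signal. Undigested Tau must fail to do so, tying recognition to the cut.

A negative denaturing blot cannot establish F = 0, because detection is demonstrated for digested recombinant Tau only.

The investigator therefore scores cleavage when every control passes, and records it as undetermined when a control fails and no band appears.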